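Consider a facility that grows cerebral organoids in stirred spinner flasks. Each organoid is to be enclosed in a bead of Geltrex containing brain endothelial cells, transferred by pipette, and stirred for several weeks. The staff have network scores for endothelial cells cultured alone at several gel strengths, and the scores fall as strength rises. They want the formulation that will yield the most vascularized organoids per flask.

Write the yield as Y = S × N, where S is the fraction of beads surviving handling and stirring, and N is the fraction of those whose organoids develop adequate networks.

The plate measures neither term. It applies no stirring, and it omits the tissue onto which degrading gel delivers cells. Thus N can remain high where plate scores collapse, while dilution lowers S.

Since 60% Geltrex breaks easily under shaking and 80% still permits organoid networks, begin at 80%. Spinner thresholds are unestablished, so measure both terms at neighboring concentrations, diluting only if networks are inadequate and softer beads survive.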